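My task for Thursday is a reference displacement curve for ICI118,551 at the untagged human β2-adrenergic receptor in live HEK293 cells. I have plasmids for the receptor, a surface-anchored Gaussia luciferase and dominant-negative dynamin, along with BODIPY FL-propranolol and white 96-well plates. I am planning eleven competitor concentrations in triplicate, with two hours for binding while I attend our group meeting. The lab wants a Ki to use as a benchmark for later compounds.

The acceptor light arises when receptor-bound tracer sits close to a luciferase on the same membrane. More occupancy gives more signal, but so does more surface receptor. Mutant dynamin blocks the way in while leaving the way out open, so it does not justify leaving my plate on the bench. At room temperature, low ICI118,551 concentrations push the signal above tracer alone and make a sigmoid fit unreliable. Ice removes that hump. Externalization is an untested explanation, and the evidence covers only this pair, but this is the pair I have.

1. I will transfect receptor, luciferase and dynamin plasmids at about 20:1:5. I need good receptor expression because the entire tracer signal is only about 0.01–0.03 BRET units.
2. I will add 300 nM tracer and the competitor series in HEPES-buffered saline, including tracer-only, tracer-free and saturating-competitor wells.
3. I will keep the plate on ice for the whole two hours. This choice matters most.
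4. Without washing, I will add 5 µM native coelenterazine and divide emission at 530 nm by emission at 480 nm. The reader can stay at 27 °C if I read promptly.
5. I will subtract the tracer-free ratio, normalize to tracer alone and inspect the low doses for a reproducible rise above 100%. I must not drop such points or mask them by fixing the top plateau.
6. If the decline is monotonic, I will fit one site, expecting an IC50 around 10 nM. Then Ki = IC50/(1 + 300 nM/Kd), with Kd also measured on ice.

A parallel bench plate will show how large the hump is in our cells. Should a rise survive chilling, I will look for optical interference in cells without transfected receptor. Finally, cold slows binding and can shift affinity, so I will check that a longer incubation gives the same IC50 and record the temperature beside the Ki.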